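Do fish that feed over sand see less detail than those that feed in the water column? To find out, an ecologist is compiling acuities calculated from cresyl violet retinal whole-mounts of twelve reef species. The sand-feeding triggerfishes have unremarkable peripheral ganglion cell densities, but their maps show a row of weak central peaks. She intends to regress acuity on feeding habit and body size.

Inspect the slides before fitting the regression. Thick vitreous can adhere along the central meridian and block staining, breaking a streak into patches and cutting its peak two- to threefold while sparing the periphery. A difference in ease of dissection could thus pass for ecology.

In every species, check that central cells are stained as strongly as peripheral ones. Where the likely peak is faint, withhold that acuity and prepare another retina with the vitreous carefully cleared. Denser sampling will not help. Trust separate peaks when they recur in clean, evenly stained tissue.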